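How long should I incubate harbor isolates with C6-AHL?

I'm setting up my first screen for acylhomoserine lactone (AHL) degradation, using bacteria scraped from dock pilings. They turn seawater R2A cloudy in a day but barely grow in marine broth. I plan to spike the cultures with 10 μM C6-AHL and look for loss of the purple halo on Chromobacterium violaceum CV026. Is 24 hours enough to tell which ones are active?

A day is reasonable, but take the cells out of the R2A before adding AHL. Seawater versions of R2A and casamino acids medium can leave you with no halo after 24 hours even if you never inoculate them. Everything you tested would then seem active.

Keep growing your isolates as you do now. Centrifuge 0.5 mL at 7,000 × g for 5 minutes, pipette off all the medium, and wash with phosphate-buffered saline (PBS). Take the pellet up in 0.5 mL of PBS plus 10 μM C6-AHL, then shake at 30°C for up to 24 hours. Make sure the pH ends below 7.5, and load equal amounts of supernatant.

Run cell-free PBS with and without AHL, both beforehand and with each batch. Don't score anything unless the incubated AHL tube gives a good purple halo.

Follow up hits with heat-killed cells to look for adsorption, and with mass spectrometry to confirm depletion. Be cautious about negatives too, since you discard secreted enzymes with the medium and some marine bacteria tolerate PBS poorly.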